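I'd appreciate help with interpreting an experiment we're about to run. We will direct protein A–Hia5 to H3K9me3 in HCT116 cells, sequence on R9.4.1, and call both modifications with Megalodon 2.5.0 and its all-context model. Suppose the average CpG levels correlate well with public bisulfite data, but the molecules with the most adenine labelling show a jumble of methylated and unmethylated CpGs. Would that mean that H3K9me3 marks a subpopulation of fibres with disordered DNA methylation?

That result would not establish disorder, because the caller could be producing the jumble. Hia5 adds 6mA, which shifts the pore current. On amplified DNA labelled in vitro, your model's single-read CpG calls fall from excellent to not much better than chance. Nanopolish and nanoHiMe lose little.

The bisulfite correlation would not settle it. Megalodon's averages do agree well genome-wide on antibody-labelled human DNA, but averaging can hide errors in individual reads. Levels from nanoHiMe agree better, though that may reflect differences in algorithm, training or cut-offs as well as, or instead of, 6mA.

Here is my plan, in which the first step matters most.

1. Call CpGs from the same raw signal with nanopolish or nanoHiMe. Treat log-likelihood ratios ≥ 1.5 as methylated and ≤ −1.5 as unmethylated, and leave anything between uncalled. Expect slightly lower accuracy than on unlabelled DNA.
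2. Identify labelled stretches with nanoHiMe, which calls 6mA in 50-bp windows and cannot place it at single bases. Then look again for disorder in those stretches.
3. If you want to retain Megalodon, run it and nanopolish on both your labelled reads and an IgG or unlabelled control. Compare each with one bisulfite reference at the same CpGs, inside and outside the H3K9me3 peaks.
4. Because your claim concerns single molecules, also test both callers on amplicons treated with the CpG methyltransferase M.SssI, Hia5, both or neither. There you know what each read should say.
5. Drop Megalodon if it trails nanopolish only where 6mA is present. A similar gap in the control indicates a general caller difference. It passes if it does about as well with the label as without.

Pursue the biological explanation only if the disorder persists in nanopolish or nanoHiMe calls and exceeds the error seen on your labelled standards.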